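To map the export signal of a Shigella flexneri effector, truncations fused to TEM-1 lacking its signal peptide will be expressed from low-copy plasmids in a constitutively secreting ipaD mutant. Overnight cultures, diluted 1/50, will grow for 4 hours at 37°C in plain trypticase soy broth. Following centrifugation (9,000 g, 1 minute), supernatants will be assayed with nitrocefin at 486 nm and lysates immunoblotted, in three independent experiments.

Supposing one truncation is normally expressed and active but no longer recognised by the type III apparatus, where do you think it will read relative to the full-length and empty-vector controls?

Without its signal peptide or recognition by the type III apparatus, your fusion has no efficient route out of the cytoplasm. The main way it could still reach the supernatant is lysis. To mimic secretion, however, lysis would have to release a share of the enzyme comparable to that exported by a constitutively secreting ipaD mutant. A four-hour culture in plain broth should be largely intact, with leakage of roughly a percent or less, and one minute at 9,000 g will not rupture the cells. Enzyme released overnight is also diluted fiftyfold.

The broth itself could contribute, since it absorbs somewhat at 486 nm and nitrocefin slowly breaks down without enzyme. Its colour is a constant offset, though, and the slow drift is shared by the empty-vector control. Plain broth contains no Congo red to overlap the product's absorbance, serum to degrade nitrocefin, or detergent to permeabilise the bacteria. Neither effect should approach the rate from secreted TEM-1.

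I expect the truncation to read at or just above the empty vector and far below the full-length fusion, with a normal band in the lysate immunoblot. Its supernatant should stay essentially yellow while the full-length sample turns red. Compare initial slopes, because a long incubation lets traces of leaked enzyme catch up after the positive control has exhausted its substrate. That pattern would support the conclusion that the deleted region is needed for export.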